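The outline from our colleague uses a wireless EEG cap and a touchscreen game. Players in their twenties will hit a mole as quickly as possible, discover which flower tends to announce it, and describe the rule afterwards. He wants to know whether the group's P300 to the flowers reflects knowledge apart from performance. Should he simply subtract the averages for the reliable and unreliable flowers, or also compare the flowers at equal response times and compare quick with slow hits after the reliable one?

He should take the second option, because simple subtraction mixes flower with speed. In young adults who know the predictor, strict whole-scalp testing detects no enhancement in speed-matched subsets, yet quick versus slow responses yield a similar one, probably reflecting cue use. Outcomes differ among labs, which is reason to make both comparisons within his own players. A vanished effect counts only if equally small unmatched samples from those players preserve it under an identical test. If they do, matching clearly shrinks it, and quick hits show larger P300s, he should report a link to performance.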